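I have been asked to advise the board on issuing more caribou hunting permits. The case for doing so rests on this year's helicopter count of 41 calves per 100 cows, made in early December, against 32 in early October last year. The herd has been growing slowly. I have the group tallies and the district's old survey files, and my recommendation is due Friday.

My instinct says December should read lower because calves keep dying. But observed ratios can climb through autumn, perhaps because mothers are slow to rejoin visible groups. Two months could plausibly produce this whole gain.

I'll regress the old growth-period ratios on day of year and year, checking that those are separable. Then I'll subtract the daily slope times the extra days from 41, repeating with both confidence limits and including sampling error. If the advantage over 32 could vanish, I'll tell the board these counts don't justify extra permits.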